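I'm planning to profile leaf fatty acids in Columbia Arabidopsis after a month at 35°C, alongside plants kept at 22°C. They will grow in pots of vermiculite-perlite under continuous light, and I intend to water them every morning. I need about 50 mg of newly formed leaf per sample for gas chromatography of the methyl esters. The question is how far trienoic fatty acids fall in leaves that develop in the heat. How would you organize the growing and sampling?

Your samples must be leaves made during a month at 35°C, so everything depends on continued growth. Above about 32°C, potted Columbia needs roughly 80% relative humidity or more for that, going by practical experience that hasn't been rigorously tested. With daily watering alone, you could end up profiling old or dying leaves. The temperature is also marginal: the equally informal ceilings are about 34°C for long-term culture and 36°C for leaf growth alone, even in humid air.

1. Start the seedlings with seven days at 17°C, a serviceable routine with no proven advantage over others.
2. Set the hot chamber to at least 80% humidity, and log temperature and humidity at rosette height.
3. If that means buying equipment or monopolizing a shared chamber, pilot a few plants for the whole month at 35°C. Use normal watering in ordinary air, sub-irrigation in ordinary air, and normal watering in humid air. Record each group's temperature and count new leaves.
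4. If all three grow alike, omit humidification. If sub-irrigation restores growth, change your watering. If only humid plants grow, humidify, and if none grows, reduce the temperature.
5. Match the controls' vapor pressure deficit, which is the drying power of the air. Air at 35°C and 80% has a deficit of about 1.1 kPa, corresponding to about 57% humidity at 22°C.
6. Note which leaves exist at transfer. Harvest only later ones, at comparable developmental stages in both treatments, and freeze them immediately for analysis.

Why would humidity make such a difference? Nobody has pinned that down. Hot, dry air may draw water from seedlings faster than their roots replace it, or the mix may simply dry out, in which case better watering could suffice. Humid air slows both losses.

Plan on 80% or higher, and drop to 34°C or below if 35°C won't yield enough new leaf.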